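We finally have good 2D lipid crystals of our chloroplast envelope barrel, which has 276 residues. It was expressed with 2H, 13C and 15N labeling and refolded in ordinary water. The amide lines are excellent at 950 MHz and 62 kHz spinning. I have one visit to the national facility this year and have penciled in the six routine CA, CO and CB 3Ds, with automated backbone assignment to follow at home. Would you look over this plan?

Add one complete linking pair before you travel, or you could come home with three quarters of the barrel unassigned. Among 276 residues, even sharp amides coincide, which probably leaves the software unsure which carbons share a residue.

On arrival, collect (H)CANH and briefly test the longer experiments. If the signal permits, schedule (H)COCANH and (H)(CO)CACONH as nonuniformly sampled 4Ds. Each sequential connection will then depend on a CA and a CO known to belong together. Your other option is the 3D pair (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which identifies the nitrogens on either side of each amide. Keep all six routine spectra in both cases.

You can hope for about twice the automated coverage from either pair, but I would not lengthen the visit to get both. That estimate has little evidence behind it, so test it by running FLYA with and without the added lists. Retain shifts with at least 80% agreement across runs, check each stretch by eye, and continue manually once coverage flattens.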